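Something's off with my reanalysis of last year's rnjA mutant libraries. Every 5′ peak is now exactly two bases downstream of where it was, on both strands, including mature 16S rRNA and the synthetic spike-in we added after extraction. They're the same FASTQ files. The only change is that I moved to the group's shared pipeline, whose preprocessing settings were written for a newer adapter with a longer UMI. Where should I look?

Look at the UMI extraction or fixed 5′ trimming step. The shared pipeline is almost certainly removing two more bases than your old adapter contributed, taking the first two bases of the RNA with it. That moves every end downstream on both strands, and the shifted spike-in rules out biology. A coordinate convention error would usually move both strands in the same genomic direction, and by one base.

Compare the old and new settings for the UMI-tools --bc-pattern, cutadapt -u, fastp --umi_len and --umi_skip, or bowtie2 --trim5, whichever are used. Count any spacer or inline barcode as well as the UMI, and check the run log in case a default overrides the config.

The quickest confirmation is to follow a few spike-in reads through the pipeline. In the raw FASTQ, count the bases before the spike-in's known first nucleotide, which gives the correct length to remove. If the processed reads lack its first two bases, you've found it. The extracted UMIs from those reads will probably all end in the same two bases too. Should the reads still be complete, check the alignments for two soft-clipped bases, then the script that converts alignments to positions.

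Make a separate config for the old adapter and rerun from the raw FASTQs, checking that the 3′ adapter setting suits those libraries too. I wouldn't just subtract two from the coordinates, since the extra trimming can also alter mapping and drop short reads, and the UMIs may have been parsed wrongly. Try 100,000 reads first. The spike-in should start at position 1 and mature 16S should return to last year's coordinate.

Regenerate any logos or site assignments made from the shifted run, and tell whoever maintains the pipeline, as other older libraries could be affected. An automatic check on the spike-in's start position would catch this next time.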